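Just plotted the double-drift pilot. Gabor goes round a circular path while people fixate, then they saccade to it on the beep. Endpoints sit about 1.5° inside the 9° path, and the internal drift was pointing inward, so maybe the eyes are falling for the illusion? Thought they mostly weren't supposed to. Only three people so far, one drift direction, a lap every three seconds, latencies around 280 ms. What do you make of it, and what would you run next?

My bet is motor undershoot. Saccades to circling targets land further inside the path as speed rises. Your Gabor travels at about 19°/s, where I'd expect them to fall roughly 15% short, or 1.3° on a 9° radius, without any illusion. You're right that immediate saccades largely resist the illusion, but one drift direction can't separate the two.

I'd run these next:

1. Interleave inward, outward and no internal drift, about 50 trials each. Half the inward versus outward difference estimates the illusion, while a shared inward shift is undershoot.
2. Add stationary Gabors at 9° to check baseline gain and calibration, and six-second laps to check the speed effect, since its size is only approximate. If the motion is responsible, slower laps should land nearer the path.
3. Collect perceptual radius matches, since spared saccades only mean something if people see the illusion.

Remove the Gabor at saccade onset and score the first landing, keeping short saccades. If drift matters, split by latency and try a memory delay, which should strengthen the effect.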